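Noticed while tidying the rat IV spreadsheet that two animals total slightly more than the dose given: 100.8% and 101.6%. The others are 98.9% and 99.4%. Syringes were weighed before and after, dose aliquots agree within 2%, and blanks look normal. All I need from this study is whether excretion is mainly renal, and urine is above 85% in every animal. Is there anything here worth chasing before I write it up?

No, there's nothing worth chasing. Recoveries of 98.9 to 101.6% average 100.2%, and with dose aliquots agreeing within 2%, you'd expect some animals to land just above 100%.

Report the values as measured, without capping or normalizing them. With more than 85% of an IV dose in urine in every animal, you can write that recovery was complete and excretion of dose-related material was mainly renal.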